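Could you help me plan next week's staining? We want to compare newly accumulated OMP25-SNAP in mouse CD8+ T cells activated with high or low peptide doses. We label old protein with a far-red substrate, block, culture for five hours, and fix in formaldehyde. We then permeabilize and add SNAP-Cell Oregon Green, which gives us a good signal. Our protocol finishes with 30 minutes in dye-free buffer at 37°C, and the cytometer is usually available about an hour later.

Keep your usual protocol, including the warm wash. Such a wash causes trouble when labeled T cells are alive, because mitophagy continues and removes more signal from some subsets than from others. Your cells are fixed before the green dye goes on, so they cannot deliver it to lysosomes. You have no need to rush acquisition or add a bafilomycin chase.

1. Load both groups with a division tracker and activate them. Include tag-negative cells and single-color controls.

2. Label the old protein, block the remaining tag, wash out the blocker and culture both groups for the same five hours. Block one extra aliquot again just before harvest, to show how much green staining remains when almost no tag is available.

3. If you use a fixable viability stain, apply it now. Fix every sample for the same length of time, since fixation can affect how well the tag reacts. Wash out the fixative and permeabilize.

4. Add Oregon Green at your established concentration, using one master mix and similar cell numbers in every tube.

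5. Wash, leave the cells in dye-free buffer for the full 30 minutes at 37°C, and wash once more. Keep them in the dark until the cytometer is free. An hour's wait is fine.

6. Acquire all tubes with the same settings. Gate on single cells, then on division number and old-label intensity. Confirm that the experimental samples sit clearly above the tag-negative and freshly blocked controls.

7. For each gate, subtract the matching tag-negative median from the green median. Compare peptide doses within the same division, using each mouse as a replicate.

The result represents protein made during the five hours and still present at fixation, which is the accumulation you set out to compare.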